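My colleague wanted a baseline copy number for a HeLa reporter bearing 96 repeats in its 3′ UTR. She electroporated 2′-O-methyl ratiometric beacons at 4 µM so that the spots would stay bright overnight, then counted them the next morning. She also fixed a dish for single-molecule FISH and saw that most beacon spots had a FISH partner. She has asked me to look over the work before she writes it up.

Beacons and FISH count the same RNA pool, so they can agree even when loading has enlarged that pool. At 4 µM, this is a real possibility. In susceptible lines, doses from around 1.6 µM raise both transcript and protein by the next day. Too little is known to predict how her cells respond, so I would mark the baseline as potentially inflated.

Her priority is to compare loaded cells with cells pulsed without beacon, using quantitative RT-PCR and flow cytometry for reporter protein. She should cover 0.05-5 µM and sample at 24 hours and at her eventual imaging time.

Across those doses, she should also repeat coding-region FISH at 5 hours, pair independently detected spots in three dimensions, and benchmark against two-color FISH. She needs matched/FISH as well as matched/beacon, since her present check overlooks unlabeled transcripts.

She can then recount at the lowest dose that gives plateau detection and control-level expression, probably 0.4-0.8 µM. I would image 30 minutes to 5 hours after loading, because waiting overnight can leave about half the transcripts undetected.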